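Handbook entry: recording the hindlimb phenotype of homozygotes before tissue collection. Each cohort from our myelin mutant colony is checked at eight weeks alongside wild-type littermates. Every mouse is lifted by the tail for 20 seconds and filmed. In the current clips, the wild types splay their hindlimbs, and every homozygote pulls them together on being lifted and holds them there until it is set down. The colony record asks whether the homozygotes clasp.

1. Note when the legs close. Mildly neuropathic mice can stay spread for a minute or two, so a normal-looking mutant would need a continuous six-minute suspension before being called negative. These homozygotes close at once, so the brief test has already detected their impairment.
2. Score the existing clips as usual, with genotypes hidden so that expectation cannot sway the scores.
3. Enter "clasping present within 20 seconds" so that readers know the duration.
4. Proceed to tissue collection. Longer suspension would add stress without changing the answer.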